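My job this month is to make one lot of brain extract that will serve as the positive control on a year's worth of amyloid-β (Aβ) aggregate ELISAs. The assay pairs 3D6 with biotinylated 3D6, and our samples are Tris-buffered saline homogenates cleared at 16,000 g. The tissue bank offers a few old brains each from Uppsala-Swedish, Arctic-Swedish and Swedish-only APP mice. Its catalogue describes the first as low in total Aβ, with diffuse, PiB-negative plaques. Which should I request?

The detail that matters is the pairing of diffuse plaques with a spin of only 16,000 g. Loose deposits probably disperse during homogenisation, and that force leaves large aggregates in the supernatant. The dense cores of the other two lines should mostly pellet. Going by total Aβ or a reputation for protofibrils could therefore lead me to the weaker source. Rapid aggregation may leave Uppsala-Swedish brain short of small oligomers while stocking it with easily extracted material. It is my leading candidate, although for a 100,000 g protocol I would favour either of the others.

First I will fix the preparation as bead homogenisation at 1:5 in Tris-buffered saline and one hour at 16,000 g and 4 °C. Published rankings are only useful to me if the buffer, spin and antibodies are comparable.

Next I will pilot all three lines, dividing each supernatant and taking one portion to 100,000 g. Dilution series will give me the concentration before that spin, C16, and after it, C100. The sedimentable share is then 1 − C100/C16.

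To choose, I will multiply each 16,000 g supernatant's volume by the dilution factor that reaches our control signal. The biggest product wins. I cannot guess the margin beforehand.

If much of the winner sediments, I am bottling a suspension. I must homogenise every brain alike, skip any tidying spin and keep mixing as I aliquot. I will check the first tube against the last and thawed material against fresh. Stability over a year needs its own test.

The label will say nothing about oligomer abundance. If we move to another antibody, such as mAb158, I will retest the extract itself, since tissue staining may not predict its response.

Little evidence supports this ranking, and release from plaques is only a likely explanation. Age or gentler homogenisation could change things, so my pilot gets the final word.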